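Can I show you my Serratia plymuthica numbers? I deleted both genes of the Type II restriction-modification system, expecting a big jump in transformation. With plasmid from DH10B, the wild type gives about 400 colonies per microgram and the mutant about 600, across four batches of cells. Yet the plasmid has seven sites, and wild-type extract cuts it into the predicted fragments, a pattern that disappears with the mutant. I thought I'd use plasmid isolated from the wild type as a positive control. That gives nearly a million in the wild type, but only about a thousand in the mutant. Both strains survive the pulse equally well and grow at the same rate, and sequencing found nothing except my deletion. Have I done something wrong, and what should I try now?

Your deletion probably removed the restriction barrier but introduced a second, roughly thousandfold defect that hides your gain. Your control was the right one to reveal it.

I'd consider these causes, in order:

1. Losing the methyltransferase may have switched on a methylation-dependent (Type IV) nuclease that it normally silences. That could attack both preparations, since DH10B adds Dcm methylation and the wild type adds its own. No further mutation is needed, and growth stays normal because the mutant's chromosome lacks the mark. How often this happens is unknown, so test it.
2. Losing methylation may instead impair plasmid replication.
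3. The deletion may disturb a neighboring gene or remove a regulatory element. Check flanking gene expression by RT-qPCR and make a smaller change if needed.
4. A retained helper plasmid, if you used one, could be incompatible with yours. Mapping reads to a reference can miss this, so check by PCR and cure it if present.

The quickest next experiment is to transform both strains with about 10 ng of plasmid from each of DH10B, dam/dcm-deficient E. coli, the wild type and the mutant. If even mutant-derived plasmid transforms the mutant poorly, establishment is the problem. If it works well but loses that advantage after passage through DH10B, suspect the nuclease. Include an unrelated replicon with another marker to see whether the defect is vector-specific.

Then restore the methyltransferase alone, alongside an empty-vector control. Silencing a nuclease should improve transformation with methylated plasmid but not with the mutant's own. If so, look for an upregulated nuclease by RNA-seq and delete it in the mutant to confirm.

Meanwhile, start inactivating only the endonuclease, keeping the methyltransferase and its promoter intact. That gives a fair measure of restriction and is your likeliest route to a good host.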